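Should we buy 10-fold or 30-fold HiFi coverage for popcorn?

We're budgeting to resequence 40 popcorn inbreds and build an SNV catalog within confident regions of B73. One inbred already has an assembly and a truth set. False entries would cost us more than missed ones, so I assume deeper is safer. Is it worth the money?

Extra depth can hurt. Maize reads without a one-to-one B73 counterpart create false SNVs inside confident regions, and deeper sequencing supplies more of those reads.

Simulate both depths from your assembly. Map genome-wide with minimap2, since Winnowmap2 only ties it in humans and scores worse against minimap2-built plant truth. Call and score one chromosome, then repeat using only reads with over half their bases originating in one-to-one regions. If precision rebounds, mismapping is limiting you. Pay for 30-fold only if its unfiltered precision and recall justify the cost.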